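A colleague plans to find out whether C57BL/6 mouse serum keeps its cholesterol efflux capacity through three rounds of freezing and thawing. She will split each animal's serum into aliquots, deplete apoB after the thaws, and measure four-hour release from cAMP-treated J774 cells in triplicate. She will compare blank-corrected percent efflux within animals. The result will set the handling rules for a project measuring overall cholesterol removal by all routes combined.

Her readout suits the job. Trouble arises when stimulated efflux into this serum is interpreted as ABCA1 activity, because cAMP adds only two percentage points or less and most release happens without it. Such a claim needs untreated wells and the difference between conditions. Her project, however, concerns all routes combined, which is what total efflux measures. She should proceed with the treated cells, calculate 100 × medium counts / (medium + cell counts), subtract the blank, and base the handling rules on the paired totals.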